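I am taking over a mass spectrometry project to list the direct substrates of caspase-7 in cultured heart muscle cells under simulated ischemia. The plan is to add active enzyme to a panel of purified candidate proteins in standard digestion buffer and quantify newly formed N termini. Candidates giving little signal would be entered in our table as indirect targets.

That last step worries me, because ischemic conditions generally acidify heart cells and our digest would be neutral. A sensitive spectrometer still reports only what the enzyme did in that tube. Caspase-8 cuts gasdermin E weakly in standard buffer and markedly better at pH 6.5, so a direct substrate can be undersold this way. Caspase-7 and our candidates may behave differently, but the precedent gives me a reason to check.

I will measure intracellular pH under our treatment and digest the panel in matched MES/HEPES buffers at pH 7.4, 7.0 and 6.5. Every buffer gets its own enzyme-free control, with aliquots taken at 0, 30 and 120 minutes. After stopping the reactions, I will bring them to the same pH so that sample preparation is comparable. Any site that emerges in acid should vanish with a caspase inhibitor or a mutation at that site.

For candidates that remain weak throughout, I will review enzyme activity, dose and time. The table will have a column for each pH, and I will label nothing indirect from the neutral run alone.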